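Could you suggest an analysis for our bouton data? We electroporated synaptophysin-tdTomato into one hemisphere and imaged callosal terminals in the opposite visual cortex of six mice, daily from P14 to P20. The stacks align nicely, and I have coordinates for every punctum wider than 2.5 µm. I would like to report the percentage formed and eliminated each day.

Those coordinates cannot give reliable turnover. Even large puncta move, split and merge within minutes at these ages, so linking them across days counts relocation as elimination plus formation, probably most around P14.

Recount all sizes in identical volumes with fixed detection settings. Report density, D = count/volume, and net percentage change, 100 × (D₂ − D₁)/D₁, which movement inside the volume leaves untouched.

Follow individual puncta only in new movies, taking stacks every 30 seconds for up to 30 minutes per age. From those, report moving fractions by size, splitting and merging.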